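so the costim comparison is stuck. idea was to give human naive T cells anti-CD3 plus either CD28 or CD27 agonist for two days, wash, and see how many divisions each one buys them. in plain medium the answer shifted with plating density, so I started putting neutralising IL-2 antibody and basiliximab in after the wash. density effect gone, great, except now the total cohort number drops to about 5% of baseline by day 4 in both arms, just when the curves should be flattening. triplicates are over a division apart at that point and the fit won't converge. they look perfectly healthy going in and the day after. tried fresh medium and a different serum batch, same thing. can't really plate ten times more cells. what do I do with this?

Most likely they're dying of cytokine withdrawal, since blocking IL-2 removed their main survival signal along with the density effect. I'd keep both blockers and add IL-2 back after the wash. With CD25 blocked, a modest excess over what the antibodies neutralise supports survival without extending division, possibly through the receptor's beta and gamma chains.

1. Pilot 31.6 U/mL IL-2 with 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab in both arms at two densities. These amounts suit CD3/CD28 bead activation with IL-2, so your stimuli may need adjustments. Late cohort numbers should rise while mean division number matches blockers-only wells wherever both have enough cells. If division increases, lower the IL-2.
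2. Include isotype controls at matching concentrations, and check that the anti-IL-2 is azide-free. Preservative toxicity is less likely, but would explain a failed rescue.
3. If IL-2 rescues poorly, try 0.1, 1 and 10 ng/mL IL-7, again checking for extra division, or 10 to 20 µM Q-VD-OPh with a DMSO control. Activation lowers the IL-7 receptor, whereas caspase inhibition doesn't depend on it.
4. Sample every 12 hours from the wash through day 4, then daily, acquiring most of each well with counting beads. Your scatter probably reflects a few selected survivors, so the existing day 4 means can't give a trustworthy plateau.

If no rescue works, drop both blockers and give both arms excess IL-2, around 100 U/mL, replenished every two days. That should swamp their own production without needing more cells, though you'd then be measuring what each costimulus buys when IL-2 is plentiful.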